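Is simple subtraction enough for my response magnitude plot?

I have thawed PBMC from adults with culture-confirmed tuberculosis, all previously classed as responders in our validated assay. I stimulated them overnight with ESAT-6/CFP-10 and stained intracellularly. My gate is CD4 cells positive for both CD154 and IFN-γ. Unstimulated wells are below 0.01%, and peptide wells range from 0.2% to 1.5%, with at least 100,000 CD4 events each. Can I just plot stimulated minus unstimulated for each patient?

Yes, subtract each patient's unstimulated percentage from their peptide percentage and plot the result. Calculate each percentage as 100 times the double-positive count divided by the CD4 count, using the same gates in both wells. Show every patient, add the median and interquartile range, and label the axis as background-subtracted CD154-positive, IFN-γ-positive CD4 cells.

The case where subtraction can mislead is when people use CD154 by itself, after overnight culture, to decide who is sensitised. Its non-specific background can leave positive differences in many uninfected donors. That finding has modest support and does not appear in every lab, so anyone using that gate should check it against donors with negative and positive interferon-gamma release assays. Responder calls are safer when based on cytokines, with both a significance test and a fold threshold.

Your gate already requires IFN-γ, so cells expressing only CD154 never enter it, and your nearly empty control wells bear that out. You are measuring clear responses in established responders, and the plot needs no further filtering.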